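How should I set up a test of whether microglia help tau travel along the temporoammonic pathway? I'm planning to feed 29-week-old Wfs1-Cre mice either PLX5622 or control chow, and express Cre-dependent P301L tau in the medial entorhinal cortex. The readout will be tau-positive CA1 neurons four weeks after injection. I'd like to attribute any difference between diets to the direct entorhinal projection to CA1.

That attribution depends heavily on injection depth. Wfs1-Cre does not by itself exclude the dentate gyrus. At DV −3.7 mm, tau goes there and CA1 labeling is reduced, so a diet effect would be hard to assign to your pathway. **Use DV −3.3**, where CA1 labeling is strong and the dentate is largely spared. Some tau will also appear in the subiculum, cortex and thalamus.

Validate the surgery before starting the diets.

1. Inject a few mice at each depth, at AP −4.85 and ML +3.45 mm from bregma. Give 700 nl of AAV2/6-Flex-P301L tau at about 3.3 × 10^11 genome copies/ml, and include a reporter.
2. Four weeks later, stain for human tau (HT7), Wfs1 and reelin, and examine both hippocampal targets.
3. Detect human MAPT mRNA by in situ hybridization, since CA1 pyramidal cells have Cre and can express the vector directly. After a dorsal injection, expect about one mRNA-positive cell for every twenty tau-positive CA1 cells. With clear injection-site signal, that supports transfer in most cells. The assay sizes the contamination but leaves it in place.
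4. Where the dentate is labeled, look at the entorhinal cells expressing tau. If they are Wfs1-positive, check the track and bring an overly ventral injection back to −3.3. If they are Wfs1-negative, verify driver and vector specificity before using more animals.

Why would a deeper injection reach the dentate in the same mouse line? The cause isn't known. One idea, still untested, is that ventral Wfs1-positive neurons include reelin-positive cells that project there. Another possibility is that deep injections express tau in Wfs1-negative stellate cells, perhaps through ectopic Cre.

Either explanation leads to the same choice. If your pilot shows labeled CA1, a mostly clear dentate and few CA1 cells with the mRNA, run both diet groups at DV −3.3.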